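Dear colleague,

Capturing the kinase aPKC with its substrate on beads is supposed to reveal what controls their parting. Unfortunately, isolation probably washes out the ADP that stalls the pair. ATP then separates them unaided, and the real regulators seem dispensable.

Detaching macrophages with warm enzymes has a related cost. Staining for the surface protein CD11b falls, probably because it gets cut, and the cells are scored as having little. Both preparations seem to remove the very thing that matters.

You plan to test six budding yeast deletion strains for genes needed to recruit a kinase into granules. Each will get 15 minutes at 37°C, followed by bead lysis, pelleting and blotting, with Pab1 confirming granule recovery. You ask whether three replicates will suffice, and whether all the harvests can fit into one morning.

Before counting replicates, notice that your signal must withstand extraction, and repetition cannot correct a loss that recurs every time. Your kinase, like that ADP or CD11b, may disappear during preparation, probably because mild-heat associations are fragile. Pab1 can pellet anyway. Wild type might look negative, or a mutant with looser granules might seem unable to recruit.

You cannot add the association back as one can ADP, so schedule a wild-type pilot first. Split stressed and unstressed cultures, harvesting half immediately and fixing half in 1% formaldehyde for one hour on ice, followed by 0.1 M glycine. The rescue is thinly documented, so check that enrichment exceeds the fixed unstressed value and Pyk1 stays soluble. Then choose replicates from the pilot's scatter, allowing four samples per strain and staggering harvests around that hour.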